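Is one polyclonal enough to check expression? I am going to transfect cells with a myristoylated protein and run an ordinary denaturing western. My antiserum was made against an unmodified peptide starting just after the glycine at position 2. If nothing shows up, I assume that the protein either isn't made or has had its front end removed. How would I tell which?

There is a third possibility, which is that the protein is present and whole. Acylation that depends on Gly2 stops an N-terminal peptide serum from recognizing short malarial calpain fusions, whether they come from parasites or human cells. Using a polyclonal, denaturing the sample and leaving the glycine out of the immunogen do not prevent this. For a different protein and serum, regard it as a risk without assuming failure.

The way around it is to detect the other end. Fuse YFP to the C terminus, and make a matching G2A construct that cannot accept myristate. Run the two lysates side by side, probe with anti-GFP at about 1:5,000, then strip and apply your serum at about 1:250.

A full-size tag band shows that the protein is made, whereas a smaller one suggests cleavage. Next, work out serum signal over tag signal in each lane. A wild-type value well below the G2A value means your serum is overlooking protein. Make both constructs before you transfect, and score expression from the tag.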